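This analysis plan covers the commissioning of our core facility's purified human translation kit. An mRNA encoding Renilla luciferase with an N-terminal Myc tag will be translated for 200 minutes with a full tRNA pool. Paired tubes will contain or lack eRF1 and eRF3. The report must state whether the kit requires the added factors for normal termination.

The decision will rest on band size in a Myc Western blot. Light output may stay almost unchanged without release factors, apparently because ribosomes eventually read through the stop and produce longer, working enzyme. Each tube will therefore be sampled for luminescence and for blotting before and after RNase A digestion. Higher bands that are specific to the omission and withstand digestion will count as dependence, even if both tubes are equally bright. Because experience elsewhere is inconsistent, we will verify this pattern in our kit before adopting the criterion.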